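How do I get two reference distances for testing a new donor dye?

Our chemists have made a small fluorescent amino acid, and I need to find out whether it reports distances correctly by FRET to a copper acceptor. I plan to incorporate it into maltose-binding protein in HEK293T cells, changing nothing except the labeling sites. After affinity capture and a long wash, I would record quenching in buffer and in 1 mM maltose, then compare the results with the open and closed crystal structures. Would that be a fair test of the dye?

Best answer: Change the construct first, or you could reject a perfectly good dye. MBP with a wild-type pocket can come out of these cells already closed, apparently holding a host ligand that survives long washes and ion exchange. Maltose binds with only micromolar affinity and leaves quickly, but that tells you nothing about a different ligand. Both of your samples would probably read closed, making the "open" distance wrong by the entire movement, which can be around 8 Å across the cleft.

1. Put W340A into every construct. This weakens the pocket enough to restore switching.
2. Raise maltose to about 10 mM, because the mutation moves the Kd from roughly 2 µM to 280 µM. Occupancy is [L]/(Kd + [L]), so your planned 1 mM fills only 78% of sites, while 10 mM fills 97%. Confirm the plateau by titrating the labeled protein.
3. Build one pair across the cleft and one behind the hinge. Maltose should increase transfer in the first and decrease it in the second.
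4. In each condition, divide donor fluorescence with acceptor by fluorescence without it. Do likewise for a construct lacking the acceptor site, then calculate E = 1 − (sample ratio/control ratio).
5. Call the buffer sample open only after seeing a saturable change of about the predicted size. If both pairs sit at their closed values, suspect an occupied pocket before the dye.
6. Convert to distance using E = 1/[1 + (r/R₀)⁶]. Direct inversion somewhat shrinks the changes, so also average this expression over a Gaussian and solve for its mean. Assume a full width at half maximum of 8 Å for short linkers, and try 6–9 Å.

The evidence for carryover is thin, and glycogen is only a guess at the ligand. Running your original construct beside the mutant will show whether it affects your preparation.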